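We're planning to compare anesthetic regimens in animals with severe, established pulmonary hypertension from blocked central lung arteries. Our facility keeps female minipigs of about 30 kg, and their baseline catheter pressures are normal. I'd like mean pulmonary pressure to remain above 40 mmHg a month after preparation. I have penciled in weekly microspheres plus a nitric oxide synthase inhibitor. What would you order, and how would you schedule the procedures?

Order sterile size 0 silk and drop both the beads and the inhibitor. Beads end up peripherally, whereas 15 cm strands lodge centrally and stay. Send them in one by one with saline, usually 15–30 per visit, letting pressure and cardiac output limit the dose. Book three visits a week apart for the left lung, the right excluding its cranial lobe, and the left again. Aim for about 50 mmHg four weeks on. That expectation comes from young males, so pilot your female minipigs with catheterization and angiography, allowing for losses.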